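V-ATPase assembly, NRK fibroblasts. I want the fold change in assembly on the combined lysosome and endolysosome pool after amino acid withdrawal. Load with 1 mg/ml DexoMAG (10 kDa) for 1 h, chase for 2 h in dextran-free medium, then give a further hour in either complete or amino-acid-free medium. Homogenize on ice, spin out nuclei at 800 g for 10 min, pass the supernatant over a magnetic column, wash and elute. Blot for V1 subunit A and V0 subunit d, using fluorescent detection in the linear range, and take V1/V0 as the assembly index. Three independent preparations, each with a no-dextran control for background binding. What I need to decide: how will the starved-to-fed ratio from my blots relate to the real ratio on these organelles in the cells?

Fluid-phase dextran clears early endosomes within tens of minutes and reaches endolysosomes and lysosomes in roughly one to two hours. Could this chase be too short to label the intended pool? Including treatment, it lasts three hours, and these compartments continually exchange contents. A longer chase might shift label between them, but both count here, and both conditions are loaded identically before starvation.

Subunit d reports membrane-bound V0, so V1/V0 corrects for organelle yield, while antibody response factors cancel between conditions. After background subtraction, the starved-to-fed ratio should therefore approximate the real fold change on this pool. Report the geometric mean and spread of the three paired ratios.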